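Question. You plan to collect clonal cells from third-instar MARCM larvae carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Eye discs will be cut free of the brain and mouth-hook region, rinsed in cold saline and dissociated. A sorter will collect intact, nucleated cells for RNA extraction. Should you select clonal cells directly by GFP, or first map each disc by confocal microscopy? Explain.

Model answer. Selecting by GFP treats a blocked process as a blank, which misleads whenever some output persists and enters the measurement. For example, a mycobacterial protein with a disabled export signal can still appear in surface extracts, for unresolved reasons. The corresponding concern here is Bolwig's nerve, which expresses GFP despite Tub-Gal80. In intact eye-brain preparations, it gives one green bundle through the optic stalk even without clones, and can be miscounted as a clonal projection.

To be sorted as clonal cells, however, its neurons would have to be in the tube. Their cell bodies lie near the mouth hooks, in tissue that has been removed. Any piece of nerve left on a disc has no neuronal nucleus. Mapping would only delay extraction, so dissociate promptly and sort by GFP as usual.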